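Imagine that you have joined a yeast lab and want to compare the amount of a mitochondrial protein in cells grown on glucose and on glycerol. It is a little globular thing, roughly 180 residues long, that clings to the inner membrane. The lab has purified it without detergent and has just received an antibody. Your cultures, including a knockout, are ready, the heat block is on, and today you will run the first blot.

Put only half of each sample in that block. Even a protein this soluble might lose its entire signal on boiling, and you would blame low abundance. We have few examples, so you check directly. Break the cells cold, with protease inhibitors, and add reducing Laemmli buffer. One half gets five minutes at 95 °C, while the other waits ten to fifteen minutes at room temperature. Run equal amounts in neighboring lanes. Which gives the stronger band that the knockout lacks? That is the preparation you use to compare carbon sources.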